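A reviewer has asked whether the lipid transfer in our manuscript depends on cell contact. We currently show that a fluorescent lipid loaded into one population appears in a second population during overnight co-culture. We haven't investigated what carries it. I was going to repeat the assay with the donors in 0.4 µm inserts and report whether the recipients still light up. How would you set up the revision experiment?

Run unfiltered conditioned medium beside those inserts. A controlled positive insert result would answer the reviewer, but a negative one would be ambiguous, because the pores may exclude bulky carriers such as large microvesicles and lipid droplets.

To prepare the medium, culture labeled, washed donors without dye for roughly 24 hours. Remove cells with a five-minute spin at 300 × g and inspect the supernatant to be sure none remain. Gentle handling matters most, so include any lipid floating on top and skip freezing and the routine 0.22 or 0.45 µm filter. Use about 500 µL per well in a 24-well plate, with equivalent donor-to-recipient ratios in both formats. Collect confocal stacks at 6 and 24 hours, including recipients given only the final donor wash.

If either format shows uptake above that control, report that contact is not required. If only the medium works, mention large carriers as a possibility, and test it by comparing one batch before and after 0.4 µm filtration. Suggest contact dependence only when both formats fail and a simultaneous direct co-culture succeeds.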